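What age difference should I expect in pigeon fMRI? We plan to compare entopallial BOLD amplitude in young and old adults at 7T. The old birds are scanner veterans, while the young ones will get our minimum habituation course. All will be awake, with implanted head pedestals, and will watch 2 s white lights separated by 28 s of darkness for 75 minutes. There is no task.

Best answer: You may well see smaller responses in the old birds, for a reason unrelated to age.

Your design leaves it to the subjects whether to pay attention, and your groups differ in how much at home they feel. Whenever a procedure is dull and unrewarding, the most relaxed participants are likely to switch off first, and their averages probably suffer most.

Pigeons that are used to the magnet close their eyes and doze. Your veterans may therefore miss more lights than your novices, and you would read that as an aging visual system. I can't give you a size, because the loss from dozing hasn't been established.

Match habituation as closely as possible, and give both groups the same reason to stay awake. Get approval to withhold water the night before, then present roughly 0.2 ml at the beak tip for 1 s during each light, with no response required. Give free water afterward. The evidence that it helps is hands-on observation. With this arrangement, a typical peak is 0.8–1.5% at about 5 s, although the effect of age remains yours to find.

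People resist this because of motion and reward activity. With a rigid pedestal and a free lower jaw, however, the head moves less than 0.05 mm. Reward activity is real, and regression won't separate it from a light that it always accompanies, so call your result light plus water. Stay within the entopallium, log jaw movements, and confirm that both age groups kept drinking before you compare them.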